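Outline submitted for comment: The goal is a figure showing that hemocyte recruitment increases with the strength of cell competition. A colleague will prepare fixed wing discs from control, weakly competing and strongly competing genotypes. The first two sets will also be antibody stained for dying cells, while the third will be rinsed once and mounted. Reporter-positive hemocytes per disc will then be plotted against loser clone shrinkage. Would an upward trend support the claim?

The strongest competitors get the fewest washes, which alone could produce the trend. Unwashed discs give erratic hemocyte counts. Three or four gentle washes remove most from wildtype discs and fewer from competing discs, and additional washes deplete those too. This varies across labs, so first fix all genotypes together and count after zero, four and ten gentle 10-minute washes, and after four vigorous ones. Then give every genotype the same fixation and washes. Plot unwashed counts beside washed ones, and make the claim about retention, since these counts do not directly measure recruitment in life.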